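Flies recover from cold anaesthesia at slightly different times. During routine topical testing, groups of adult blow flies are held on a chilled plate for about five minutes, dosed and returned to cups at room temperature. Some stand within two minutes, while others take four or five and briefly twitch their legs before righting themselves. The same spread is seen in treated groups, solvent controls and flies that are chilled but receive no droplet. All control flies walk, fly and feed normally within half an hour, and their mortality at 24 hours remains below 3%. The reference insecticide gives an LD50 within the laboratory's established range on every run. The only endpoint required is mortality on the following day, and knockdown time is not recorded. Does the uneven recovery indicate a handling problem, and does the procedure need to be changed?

No, the uneven recovery is normal, and the procedure can stay as it is. Flies differ in size, age and contact with the plate, so a spread of a few minutes is expected, and leg twitching is an ordinary part of coming out of chill coma. Seeing it in undosed flies shows that neither solvent nor insecticide is responsible.

Your controls behave normally within half an hour, their mortality is below 3%, and the reference LD50 stays in range, which is good evidence that handling is not compromising the next day's count. Keep the plate temperature and chilling time consistent between groups, and carry on with your usual controls.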